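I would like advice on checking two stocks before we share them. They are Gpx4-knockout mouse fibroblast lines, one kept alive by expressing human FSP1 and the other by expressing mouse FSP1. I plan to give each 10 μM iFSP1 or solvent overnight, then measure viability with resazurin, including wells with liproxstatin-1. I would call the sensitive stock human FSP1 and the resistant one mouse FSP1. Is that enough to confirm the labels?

Your resazurin is reporting the survival of intact cells, where iFSP1 is human-specific at this dose. Trouble arises with purified mouse FSP1, which iFSP1 inhibits in the NADH/resazurin assay with an IC50 near 13 μM, so that test needs a calibrated dose around 2 μM. You are not assaying purified enzyme, so go ahead at 10 μM. Normalize each line to its solvent wells. Expect the human FSP1 line to die and the mouse FSP1 line to survive, with liproxstatin-1 rescue confirming ferroptosis. That pattern supports your labels.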